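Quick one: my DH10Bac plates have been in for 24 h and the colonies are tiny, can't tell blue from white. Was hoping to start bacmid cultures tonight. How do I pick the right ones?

You can't reliably yet. Tiny colonies are normal at 24 hours, and the blue usually needs 48. Leave the plates at 37 °C and pick large, isolated whites tomorrow. A few hours in the fridge sharpens faint colour.

If tonight matters, pick eight to ten into LB with kanamycin, gentamicin and tetracycline (50, 7 and 10 µg/mL), streaking each onto a fresh selective Bluo-gal/IPTG plate too. Keep only preps whose streaks are entirely white at 48 hours, and reincubate the originals as backup. If nothing turns blue anywhere, suspect the indicator or IPTG.

Before transfecting, check by PCR with M13 primers. With pFastBac1, expect about 2.3 kb plus your insert, while a band near 300 bp means empty or mixed bacmid.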